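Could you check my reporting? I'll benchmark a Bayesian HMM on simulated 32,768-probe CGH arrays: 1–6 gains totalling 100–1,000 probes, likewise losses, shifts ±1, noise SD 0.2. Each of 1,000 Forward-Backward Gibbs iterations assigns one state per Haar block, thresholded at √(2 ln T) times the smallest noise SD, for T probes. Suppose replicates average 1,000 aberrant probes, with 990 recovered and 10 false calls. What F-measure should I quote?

Let's follow one probe inside a gain. It starts one unit above baseline with noise of 0.2, so it stands five standard deviations clear. It then joins a Haar block and shares that block's state at each Gibbs iteration. Could it lose its identity among normal neighbours?

Our threshold is about 4.56 × 0.2, or 0.91. A unit step between two paired probes gives a Haar coefficient near 0.71, so an edge probe or a tiny segment can be absorbed. But our typical segments span tens to hundreds of probes and give coefficients well above threshold at coarser scales. We therefore expect occasional boundary errors, with most probes reaching the final call correctly. Since we score against the simulated truth for each probe, any compression losses are already among the ten misses and ten false calls.

We have precision of 990/1,000 and recall of 990/1,000, giving F = 1,980/(1,980 + 10 + 10) = 0.99. Quote 0.99 as the probe-level F-measure for aberrant calls, calculated from counts pooled across replicates under these simulation settings.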